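Whenever a signal needs the cell to do something extra, some true positives stay invisible.

Plant virologists detect infection by sequencing the small RNAs that a plant cuts from viruses. Heavily infected batches can read as negative, possibly because that defence runs weakly in persistent infections.

Fly geneticists mark DNA recombination with a fluorescent reporter placed inside a native gene. Some cell types stay dark despite receiving every component, possibly because they silence the reporter along with that gene. Both methods rely on the host's cooperation.

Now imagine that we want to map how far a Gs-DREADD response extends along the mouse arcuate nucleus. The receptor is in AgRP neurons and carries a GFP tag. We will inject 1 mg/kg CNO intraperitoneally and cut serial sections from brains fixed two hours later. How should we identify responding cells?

Any activation stain relies on cooperation too, and cells that withhold it drop off the map. Signalling is our infection or recombination, and making the familiar marker c-fos is the extra task. A c-fos map could show responsive territory as empty.

Which marker works cannot be deduced. For unknown reasons, Gs activation in these neurons can raise phosphorylated CREB, or pCREB, and sustain feeding for days without detectably inducing c-fos. Gq activation induces c-fos without detectably raising pCREB. So immunostain pCREB and the tag in fed mice, early in the light phase. Compare the double-positive fraction with saline controls at each level, and set mouse numbers from a pCREB pilot.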